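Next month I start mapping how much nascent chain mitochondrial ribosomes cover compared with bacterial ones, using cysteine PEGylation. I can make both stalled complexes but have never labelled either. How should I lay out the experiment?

I'd walk a single cysteine along the same unstructured chain in both systems and compare the distance from the P site at which labelling reaches half of each system's own plateau. Establish the assay on bacterial ribosomes first, where the transition should fall around 25 residues for an extended chain, or 30 to 35 if it compacts.

1. Build the series in a cysteine-free background at constant length. Start with positions 20, 25, 30, 35, 40, 45, 50 and 60, then fill in around each transition. Pilot with 20, 60 and a no-cysteine control.

2. Radiolabel with methionine and stall both systems the same way if possible. Keep 1 mM DTT present, then pellet through sucrose without it, because thiols consume maleimide.

3. Resuspend both in HEPES at pH 7.2 with 100 mM potassium acetate and 10 to 20 mM magnesium acetate. Check that the chains remain ribosome-bound.

4. Immediately add fresh 5 kDa PEG-maleimide to 1 mM on ice. Sample at 5, 15, 60 and 120 minutes in the pilot, then use the earliest time at which the exposed control plateaus. Quench with 20 to 50 mM DTT before adding SDS, or buried cysteines will label.

5. Label a denatured aliquot of every construct to confirm that its cysteine can react. If it falls much below 80% in SDS, check for oxidation or leftover DTT.

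6. Run neutral Bis-Tris gels without boiling to preserve peptidyl-tRNA. Calculate shifted over total tRNA-attached chain and normalise to the plateau at that series' outer positions. Even exposed cysteines may level off at half or less, and differently in each series, so lower labelling alone doesn't mean more coverage. Fit midpoints from three independent preparations. An RNase-treated lane identifies the right bands.

If the shift is poorly resolved, digest the isolated complexes with RNase after quenching and use Tricine gels. If distant positions stay protected, try a salt wash to remove bound factors and extend the series, since proteins around the mitochondrial exit may cover extra chain.

Because compaction also changes the number of residues covered, confirm any difference with a second sequence or by proteinase K protection, which is also your best fallback if labelling proves unreliable.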